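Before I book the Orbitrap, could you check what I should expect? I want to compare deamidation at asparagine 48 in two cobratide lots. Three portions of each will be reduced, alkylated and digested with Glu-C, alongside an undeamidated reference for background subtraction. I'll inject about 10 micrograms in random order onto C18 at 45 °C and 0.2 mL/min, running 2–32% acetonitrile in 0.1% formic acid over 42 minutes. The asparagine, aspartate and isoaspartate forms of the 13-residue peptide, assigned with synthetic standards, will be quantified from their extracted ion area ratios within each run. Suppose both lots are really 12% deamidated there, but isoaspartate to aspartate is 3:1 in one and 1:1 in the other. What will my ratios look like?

Let's put the true compositions on the board first. In the order asparagine, isoaspartate, aspartate, we have 88:9:3 in one lot and 88:6:6 in the other.

Could chromatographic drift distort that? We would need a threefold change in relative response to make one lot resemble the other. These nearly identical peptides elute close together on a shallow gradient, we compare them within each run, and injection order is randomized. Drift should move the ratios by roughly several percent, provided the standards resolve and the large asparagine peak is not overloaded.

Next we consider Glu-C, which can cut after aspartate but not isoaspartate, selectively removing one product. We would have to lose two thirds of the aspartate peptide to turn 1:1 into 3:1. Cleavage after aspartate is generally at least a hundredfold slower than after glutamate, so an ordinary digest should lose far less. Prolonged digestion with excess enzyme is the condition to avoid.

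The largest correction is likely to be deamidation during preparation, because this asparagine precedes glycine and reacts readily in warm, mildly alkaline buffer. Our reference measures exactly that. If, for illustration, it shows 10% conversion at 3:1, our raw isoaspartate to aspartate ratios would be about 3:1 and 1.5:1, with 21% total deamidation. We recover the originals by subtracting the reference's product fractions scaled to the 88% that was available to react. In practice, we get that scale factor by dividing the sample's asparagine fraction by the reference's. A short or mildly acidic digest keeps this correction small.

After correction, we should see about 12% deamidation in both lots, with isoaspartate to aspartate near 3:1 in one and 1:1 in the other. Relative to the asparagine peak, that is roughly 0.10 and 0.034 for the first lot, and 0.068 for each form in the second. The method should distinguish them clearly.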